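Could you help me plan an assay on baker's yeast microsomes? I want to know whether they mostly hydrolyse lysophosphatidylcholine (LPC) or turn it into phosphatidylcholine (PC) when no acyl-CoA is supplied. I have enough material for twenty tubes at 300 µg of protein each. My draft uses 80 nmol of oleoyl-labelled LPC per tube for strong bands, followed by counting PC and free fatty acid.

Your bands will arise from enzymes competing for a mixture of your LPC and the membranes' own. Flooding that pool can make fatty acid dominate where PC otherwise would, so 80 nmol could decide your answer for you.

Before labelling anything, run a membrane extract on TLC and quantify the LPC as methyl esters by gas chromatography, including an internal standard. Multiply nmol/mg by 0.3 to get E, the pool per tube. Make your dose, A, equal to E or slightly smaller, and get stronger bands by raising the specific activity.

Sample over 15 minutes at 30 °C. Spend some tubes on 0.5, 1, 2 and 5 times E, because the dose effect rests on slim evidence from safflower and yeast may differ.

Count diacylglycerol too, since it can probably form from new PC. With T as PC plus diacylglycerol counts and H as fatty acid counts, report T/(T + H) as the transacylated share. For nmol of PC, use T/(2S), where S is stock specific activity times A/(A + E), assuming both sources of LPC behave alike.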